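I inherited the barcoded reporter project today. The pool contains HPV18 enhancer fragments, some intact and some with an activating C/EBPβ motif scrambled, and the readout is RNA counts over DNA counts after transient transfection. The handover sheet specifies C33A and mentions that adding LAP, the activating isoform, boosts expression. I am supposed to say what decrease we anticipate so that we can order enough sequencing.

First I need to establish that these cells support activation through the motif. I'll compare a known activating-site mutant with wild type in C33A and HeLa, then put the pool into whichever shows a decrease.

My expectation is almost nothing in C33A and around fourfold in HeLa, possibly because C33A is short of the chromatin remodelers BRM and BRG1. Deeper sequencing can't recover an absent difference. The LAP boost could be indirect, so it doesn't reassure me. Since published experience is inconsistent, I'll let my own pilot set the effect size.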